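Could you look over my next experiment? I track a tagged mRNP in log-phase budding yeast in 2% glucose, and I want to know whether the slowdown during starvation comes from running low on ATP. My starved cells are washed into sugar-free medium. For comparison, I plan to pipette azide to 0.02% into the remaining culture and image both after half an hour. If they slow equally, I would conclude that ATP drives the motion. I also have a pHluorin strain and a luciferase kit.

Change how you give the azide first. Added straight to the culture, it can slow mRNPs about as much as starvation does, but it acidifies the cytosol further, so the agreement could mislead you. Given after washing, the same dose resembles starvation in both ATP and pH, yet typically produces only about half the slowing.

Wash five times in sugar-free medium, spinning for one to two minutes each time. Resuspend in 2% glucose with 0.02% azide and wait 30 minutes. Keep this procedure fixed, and treat direct addition as a separate arm. Include untreated, starved and washed-then-refed cells, all at one medium pH.

Measure ATP, calibrated cytosolic pH and cell volume in every arm. Then titrate potassium sorbate to the pH you find, and test shrinkage using 0.4–0.8 M NaCl. If either matched control reproduces the slowing, ATP loss is unnecessary to explain it.

Acidification is a likely but unproven reason for the difference between deliveries, and mRNPs vary in their sensitivity, so let your own arms establish its size.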